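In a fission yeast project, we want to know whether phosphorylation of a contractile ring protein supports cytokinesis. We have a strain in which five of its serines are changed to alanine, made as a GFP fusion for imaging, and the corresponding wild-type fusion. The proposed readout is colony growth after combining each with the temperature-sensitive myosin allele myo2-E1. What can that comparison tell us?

Growth reflects the whole protein that the cell makes. Relative to myo2-E1 alone, the wild-type fusion changes growth by g, the contribution of GFP. The mutant fusion changes it by g + a + x, where a comes from the alanines and x requires alanines and GFP together. The proposed comparison therefore yields a + x. However healthy the control looks, it says nothing about x, and a large opposing x flips the answer.

It follows that measuring a takes an allele carrying only the alanines. Introduce them scarlessly at the native locus, sequence the entire gene through its stop codon, and then cross. Spot tenfold dilutions of independent double mutants beside myo2-E1 siblings on both sides of their temperature limit. Include both fusions in that background, and estimate x as the tagged difference minus the untagged difference.

The precedent is narrow and partly unpublished: budding yeast net1-6cdk suppresses mitotic exit network mutants but reportedly worsens them when fused to TEV-9Myc. Your four genotypes will show whether GFP matters here.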